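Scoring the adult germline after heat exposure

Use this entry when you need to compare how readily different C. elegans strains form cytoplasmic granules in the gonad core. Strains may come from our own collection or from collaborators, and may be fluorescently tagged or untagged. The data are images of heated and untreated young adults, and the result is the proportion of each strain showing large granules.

1. **Rear all strains at 20°C, with food, from hatching.** This overrides any advice to grow transgenics warm, because growth at 24°C removes nearly the entire large-granule response in the core. Log the temperature, and do not rely on last-minute cooling.
2. Use a TIAR-1 knock-in or CGH-1 staining, since conventional transgenes may silence at 20°C.
3. Select mid-L4s and wait 18–20 hours at 20°C, so that ages match.
4. Immerse sealed, seeded plates at 31°C for three hours. Hold duplicates at 20°C to establish the background.
5. Image or fix immediately, because granules dissolve in about four hours.
6. Grade core granules as large, small or absent against pilot images from worms reared at 20°C. Omit perinuclear P granules, which exist without stress.
7. Confirm that most heated wild-type cores have large granules. Oocytes and heat-shock reporters respond even after warm rearing, so they cannot substitute.
8. If warm growth is unavoidable, add a positive control reared at 20°C. Evidence for the effect is limited, and this checks it under your conditions.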